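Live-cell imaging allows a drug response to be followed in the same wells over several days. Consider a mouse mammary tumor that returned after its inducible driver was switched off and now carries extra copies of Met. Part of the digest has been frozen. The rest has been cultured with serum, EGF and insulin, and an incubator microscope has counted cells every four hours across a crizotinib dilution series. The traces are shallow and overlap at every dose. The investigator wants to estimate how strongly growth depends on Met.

Establish the culture with hepatocyte growth factor (HGF) from its first plating, and image the drug series both with and without HGF. Extra copies of Met do not always free the receptor from needing its ligand. Stroma can provide HGF in the animal, but serum, EGF and insulin may not replace it. Frequent imaging cannot reveal growth inhibition in cells that were hardly dividing.

Thaw the digest into the existing medium plus 250 ng/mL HGF, without inducer, and maintain a small unsupplemented flask. Confirm by qPCR that early passages retain the tumor's amplification. Bank cells before titrating HGF downward.

Image for three days, including 500 nM crizotinib and a non-amplified control line. Calculate doublings as log2(final count/starting count), comparing each dose with vehicle in the same medium. Dependence appears as an HGF-driven rise that crizotinib removes. A flat vehicle trace permits no conclusion about resistance.

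Evidence for this requirement is limited and varies between laboratories. Verify it in each line using the paired traces and a phospho-Met blot, and omit HGF for lines that prove independent.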